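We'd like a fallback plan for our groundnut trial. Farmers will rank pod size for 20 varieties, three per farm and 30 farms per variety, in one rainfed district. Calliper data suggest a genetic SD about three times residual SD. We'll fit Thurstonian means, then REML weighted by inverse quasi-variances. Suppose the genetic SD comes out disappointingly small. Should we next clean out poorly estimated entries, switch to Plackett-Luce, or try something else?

Start by asking which entries will be poorly estimated. In data made of wins and losses, they are the ones that nearly always win or lose, because a margin can be gauged only if it's sometimes overturned. When imprecision goes with being exceptional, discounting imprecise values throws away the very evidence of diversity.

Your biggest- and smallest-podded varieties may have wild-looking means, but they will have almost no weight, which pulls the SD down. Cleaning them out would finish the trimming that the weights began, and you'd take a varied panel for a fairly uniform one. Plackett-Luce would face the same shortage of upsets.

The next thing to try is more replication. Your 30 farms per variety generally suffice while genetic SD stays below twice residual SD. Beyond that, two-stage analysis tends to underestimate it, and you may need to exceed 100. Plot quasi-variances against means and list the perpetual winners and losers, since sharply flaring tails would point to this explanation. Then simulate your design at ratios of three and four with 100, 150 and 200 farms per variety, rerunning both stages on the ranks, and expand to a size with acceptable bias and few failed fits. There is no general correction factor, so if you can't recruit that many, report only the order from the rankings.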